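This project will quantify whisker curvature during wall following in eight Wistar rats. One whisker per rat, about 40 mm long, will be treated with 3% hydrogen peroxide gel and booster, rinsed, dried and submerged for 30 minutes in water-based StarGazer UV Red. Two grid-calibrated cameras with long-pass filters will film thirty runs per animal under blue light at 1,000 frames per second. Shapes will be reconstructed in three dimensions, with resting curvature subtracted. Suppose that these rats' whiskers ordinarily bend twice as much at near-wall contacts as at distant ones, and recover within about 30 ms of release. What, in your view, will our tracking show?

The main question is whether a labelled whisker still behaves like an ordinary one. Peroxide can oxidize keratin's disulfide bonds, but a single treatment at 3% is mild, and the dye adds very little mass after drying. Bending against a wall is also set largely by geometry, meaning the position and angle of the base relative to the surface. A modest, uniform loss of stiffness would lower the contact force while barely changing the shape or the near-to-distant ratio. Natural frequency scales with the square root of stiffness, so even a 10% loss would shift the mechanical timescale by only about 5%, roughly one or two frames in 30 ms.

Water from the 30-minute soak could matter more briefly, because wet keratin is softer and clinging droplets add mass. A fibre this thin should return close to ambient moisture in roughly tens of minutes. Letting it dry before measuring resting curvature and starting the runs makes a lasting bias unlikely.

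Rats can also see blue light, which might change how closely they follow the wall. That would chiefly alter the mix of near and distant contacts. To erase a twofold difference, it would have to change substantially how they press the whisker at a given distance, and I see little reason to expect that with both kinds of contact under the same lighting.

I expect your tracking to show the ordinary behaviour: a curvature change about twice as large at near-wall contacts as at distant ones, returning to the resting shape within about 30 ms of release. You will have about thirty frames across that recovery, possibly showing a brief damped oscillation, and the three-dimensional reconstruction should keep whisker rotation from being mistaken for bending.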